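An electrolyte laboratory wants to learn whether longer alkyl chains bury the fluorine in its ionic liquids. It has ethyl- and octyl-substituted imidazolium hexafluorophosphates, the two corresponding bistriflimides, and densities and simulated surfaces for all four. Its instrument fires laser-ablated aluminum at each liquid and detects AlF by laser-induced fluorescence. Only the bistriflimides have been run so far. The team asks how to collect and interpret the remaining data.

The usual approach scales the reference signal by simulated fluorine exposure, which wrongly assumes that accessible fluorine yields AlF equally well from every anion.

Write the signal approximately as S = K × A × P. Here K covers aluminum flux and detection, A is the fluorine within reach, and P is the chance that AlF forms and escapes. At fixed settings K cancels, giving r = (A/A₀)(P/P₀), where zero marks the reference.

Across anions, P need not cancel even roughly. Expect r of 0.07–0.10 for triflate against bistriflimide, although both carry exposed CF₃ groups, and 0.9–1.3 for the far less exposed tetrafluoroborate. The procedure follows from this.

1. Measure r for hexafluorophosphate in a pilot, using the bistriflimide with the same cation as reference. Do not borrow tetrafluoroborate's value. Allow for a signal more than tenfold below the exposure prediction, and start at high fluence, around 42 J/cm² at 532 nm.

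2. Set the averaging time t. Signal-to-noise scales as √(rt) under signal shot noise and r√t under background noise, so multiply the reference time by 1/r or 1/r², respectively.

3. Keep K constant by alternating sample and reference at identical fluence. Integrate over ablation–probe delay, ending before wall-scattered AlF arrives.

4. Confirm any surprisingly small yield with independently sourced liquid checked by proton and fluorine NMR.

5. Examine A through octyl-to-ethyl yield ratios within each anion, at two fluences. Compare them with the ratios for bulk fluorine number density and for fluorine's share of solvent-accessible area, counting only atoms first hit by a 0.18 nm radius probe dropped along the beam.

Fast projectiles probably penetrate the alkyl layer, so expect bistriflimide nearer the bulk limit. Movement toward the surface limit at lower fluence suggests shallower sampling. A yield far below both limits indicates chemistry.

The supporting evidence is narrow and excludes hexafluorophosphate. Verify the figures locally, and do not extend them to fluorinated cations or other projectiles.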